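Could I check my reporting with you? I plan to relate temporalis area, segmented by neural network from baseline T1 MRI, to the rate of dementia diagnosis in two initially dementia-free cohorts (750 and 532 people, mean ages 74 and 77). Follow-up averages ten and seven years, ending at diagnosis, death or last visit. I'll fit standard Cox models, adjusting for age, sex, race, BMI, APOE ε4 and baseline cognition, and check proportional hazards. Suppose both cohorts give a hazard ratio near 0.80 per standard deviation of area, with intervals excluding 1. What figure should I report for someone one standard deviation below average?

The main thing to consider is death before dementia, which will be common at these ages and probably more common in people with little muscle. Whether that matters depends on what you claim. A Cox model that censors at death estimates the cause-specific hazard, meaning the rate of diagnosis among people still alive and free of dementia. That is the quantity you set out to study, and estimating it does not require death and dementia to be independent. Even substantial excess mortality would leave that interpretation intact. It would matter if you translated the result into the probability of ever developing dementia, because people who die earlier have less time to be diagnosed. A Fine–Gray model addresses that different question and is not a correction you need here.

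The other consideration is that going from one standard deviation above the mean to one below assumes that the log hazard is roughly linear in area. Marked curvature, such as an excess confined to the very smallest muscles, would make a single figure less representative. However, one standard deviation below average is well within your data, and nothing you describe suggests a threshold, so the linear estimate is a reasonable summary.

Report a hazard ratio of about 1.25, which is 1/0.80. That is a 25% higher rate, rather than 20%. Invert and swap the confidence limits too, so that an interval of 0.70 to 0.91, for example, becomes 1.10 to 1.43. Give each cohort's estimate with its standard deviation in area units. You could write: "Among participants alive and free of dementia, a temporalis area one standard deviation below the mean was associated with an approximately 25% higher rate of dementia diagnosis than the mean area, after adjustment for age, sex, race, BMI, APOE ε4 and baseline cognition."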